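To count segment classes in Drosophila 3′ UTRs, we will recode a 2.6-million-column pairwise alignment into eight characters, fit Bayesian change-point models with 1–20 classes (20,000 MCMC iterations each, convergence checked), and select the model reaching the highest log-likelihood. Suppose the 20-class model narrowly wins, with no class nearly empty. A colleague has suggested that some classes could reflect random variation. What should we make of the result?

A model with an extra class can reproduce any fit available to a smaller one, then improve on it by fitting chance variation. The highest log-likelihood reached therefore tends to rise with class number, even beyond the true number. Our rule has no penalty for this, so it should favour a model at or near the top of whatever range we try. Convergence shows only that each model was sampled adequately. Well-filled classes are no safeguard either, because one real class can be split into two large, nearly identical ones.

A narrow win for 20 is thus what we could expect with far fewer real classes, and our colleague's concern stands. We will not report it as the class count. We will instead compare models by a penalised criterion or held-out predictive fit, choose the smallest beyond which improvement is negligible, and check that its classes are distinct and recur in independent chains. Running that procedure on simulated sequences of the same length, with known class numbers, will show whether it overcounts.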